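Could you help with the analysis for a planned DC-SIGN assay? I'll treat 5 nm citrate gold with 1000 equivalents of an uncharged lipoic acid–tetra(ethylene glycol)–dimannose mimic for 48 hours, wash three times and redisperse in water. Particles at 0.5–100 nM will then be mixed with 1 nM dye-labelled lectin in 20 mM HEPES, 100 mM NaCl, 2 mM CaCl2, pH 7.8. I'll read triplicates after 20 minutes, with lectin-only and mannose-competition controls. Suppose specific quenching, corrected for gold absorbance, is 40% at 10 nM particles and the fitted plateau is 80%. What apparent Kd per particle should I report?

Let's start with the occupancy. Quenching of 40% against an 80% plateau puts half the lectin on gold at 10 nM particles. Before we call that a Kd, we should check whether anything runs out.

A 5 nm sphere has about 80 nm² of surface, enough for roughly 300–500 lipoate anchors, so 1000 equivalents should give a full coat that keeps the particles dispersed in this buffer. At the midpoint we have 0.5 nM bound lectin against 10 nM particles, or one lectin per twenty particles. Crowding is negligible, and the free particle concentration is still about 9.5 nM, so depletion is only a 5% correction.

Next we can set the binding time against our 20 minutes. With a rough association rate constant of 10⁵–10⁶ M⁻¹ s⁻¹, the midpoint relaxes at that constant multiplied by about 20 nM (particles plus Kd). That gives time constants of roughly one to eight minutes, so even the slow case is about 90% equilibrated.

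Could gold absorbance distort the plateau? With an extinction coefficient near 10⁷ M⁻¹ cm⁻¹, we expect absorbances of roughly 0.1 per centimetre at 10 nM and 1 at 100 nM. That is substantial, but we have corrected for it, and the mannose control checks the correction. Our top point reaches about 90% occupancy, which constrains the plateau reasonably well.

We should report an apparent Kd of about 10 nM per particle (9.5 nM with a depletion-corrected 1:1 fit). This describes multivalent binding to the whole particle in this buffer, so we don't multiply by the number of sugars.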